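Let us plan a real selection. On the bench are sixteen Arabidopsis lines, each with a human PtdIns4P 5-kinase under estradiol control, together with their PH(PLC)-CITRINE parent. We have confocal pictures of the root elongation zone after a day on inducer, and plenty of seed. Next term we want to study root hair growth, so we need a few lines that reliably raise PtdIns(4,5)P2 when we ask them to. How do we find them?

We measure the lipids in all sixteen. Choosing from the pictures could cost us the best lines, because PH(PLC) can remain cytosolic in roots even during massive accumulation. Competing proteins or fast turnover may be responsible, but the cause is unresolved. Brefeldin A can expose weak recruitment, but it disturbs trafficking and phosphatase localization, so we will not screen with it.

First, grow seedlings for about six days. For each line and the parent, prepare induced and mock treatments, each with at least three replicates of three seedlings.

Second, label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Extract the lipids, separate them by thin-layer chromatography, and quantify by phosphorimaging. If you lack an isotope room, find a collaborator or use phosphoinositide mass spectrometry.

Third, express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid. Divide induced by mock for each fraction and for the PtdInsP2/PtdInsP ratio.

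Fourth, retain lines that resemble the parent under mock treatment and whose PtdInsP2 and ratio reproducibly outstrip the parent's response. Start with a twofold cutoff. It has not been validated, so adjust it to your scatter.

Fifth, vary the inducer dose and time, checking that product rises as substrate falls. Use the shortest induction that suffices, since roots can develop defects within 12 hours.

Now return to the microscope with the PtdIns4P sensor PH(FAPP1). Use a different color, or segregate out the old reporter. A falling membrane/cytosol ratio supports kinase activity, but it is not calibrated for ranking lines. If you try a higher-affinity product sensor, validate it against lipid measurements under this same induction.

Finally, remember that ordinary chromatography does not separate isomers, and whole seedlings dilute local changes. And because PtdInsP drops as well, you cannot attribute next term's root hair phenotypes to extra PtdIns(4,5)P2 alone.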